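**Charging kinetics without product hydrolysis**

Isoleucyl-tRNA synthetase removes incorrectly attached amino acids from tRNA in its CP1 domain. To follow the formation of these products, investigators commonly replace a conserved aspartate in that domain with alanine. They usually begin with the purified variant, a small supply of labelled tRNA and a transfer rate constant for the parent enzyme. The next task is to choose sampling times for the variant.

Plan for a slower enzyme. This substitution can impede synthesis despite its distance from the synthetic site, so the parent's schedule may end too early. Unchanged transfer in the *E. coli* variant does not reliably extend to other orthologues. Start at one third of the parental rate for eukaryote-like bacterial enzymes, and otherwise allow for anything from no change to fivefold slowing. These guesses rest on little evidence, so first sample at three and forty parental half-lives. With f as the background-corrected ratio of early to late product and t as the earlier time, calculate k = −ln(1 − f)/t. Spread your samples around 0.693/k.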